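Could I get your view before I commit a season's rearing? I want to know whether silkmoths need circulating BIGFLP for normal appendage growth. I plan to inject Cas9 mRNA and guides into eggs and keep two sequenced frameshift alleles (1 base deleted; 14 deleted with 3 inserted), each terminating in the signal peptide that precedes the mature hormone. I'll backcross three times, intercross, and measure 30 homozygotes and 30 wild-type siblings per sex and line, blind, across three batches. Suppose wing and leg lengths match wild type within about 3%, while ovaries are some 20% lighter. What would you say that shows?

The most damaging way for this to go wrong would be for correctly genotyped mutants still to have circulating hormone. Frameshifts can be bypassed by translation restarting downstream or by altered splicing. Here, though, a restart beyond the lesion would lose all or much of the signal peptide, so the product should not enter the secretory pathway, fold properly or reach the haemolymph. Your alleles, with net losses of 1 and 11 bases, also shift into different frames. Both would have to yield enough secreted hormone to support full appendage growth, which is unlikely. Lighter ovaries in both lines would further support a real loss of function.

Heterozygous mothers could also supply some product to mutant eggs. But BIGFLP acts mainly during pupal and adult development, weeks later and after a several-thousandfold gain in mass, so any deposit would be negligible.

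The last possibility is that a linked mutation causes the ovary phenotype, since wild-type siblings don't control for the flanking chromosome. Female silkmoths have no crossing over, so backcross through carrier males where you can. Agreement between two independently derived alleles makes this explanation unlikely, and it would hardly account for normal wings and legs.

I would read your result as showing that circulating BIGFLP is not required for wings and legs to reach essentially normal length under your rearing conditions, while it is needed for ovaries to reach full weight. With 30 animals per group, you should be able to exclude more than a few percent of shortening, so report that bound. Bombyxins or other signals may sustain appendage growth in its absence, which means you couldn't claim that BIGFLP normally contributes nothing, but your conclusion about necessity would stand. Nor would the result tell you whether it acts on the ovary directly. I would go ahead with the rearing.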